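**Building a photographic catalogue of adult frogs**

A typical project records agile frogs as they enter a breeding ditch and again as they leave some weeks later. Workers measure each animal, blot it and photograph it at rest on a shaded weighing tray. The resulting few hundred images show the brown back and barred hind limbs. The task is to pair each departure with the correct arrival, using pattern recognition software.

Photograph each frog briefly submerged in shallow, clean, amphibian-safe water while an assistant holds its ankles and gently draws the hind legs backwards. Keep the back uppermost and the shins uncovered, and never twist or fully extend the limbs. Use an unpatterned, shaded vessel, omit flash, and aim perpendicular to the back through an unruffled surface.

Blotting and shading leave shadows from muscles and skin bumps, which mask pigment and supply false features. Immersion largely eliminates these, together with gloss. The hold reveals markings that resting frogs fold away and prevents the changing postures of swimming.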